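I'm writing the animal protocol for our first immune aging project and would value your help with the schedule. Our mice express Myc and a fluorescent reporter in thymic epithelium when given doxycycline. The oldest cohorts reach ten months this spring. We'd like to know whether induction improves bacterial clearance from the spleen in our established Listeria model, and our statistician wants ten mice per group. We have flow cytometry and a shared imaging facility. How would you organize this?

Build the protocol around the expectation that only about a third of induced mice will regrow a thymus. The others will be just as fluorescent, and including them in one transgenic group could bury a benefit. You must tell them apart beforehand, because infection shrinks the organ within days.

1. Request enough animals. Divide the responders needed by the response fraction, initially 0.35. About 30 transgenics yield ten on average, and 38 give 90% assurance. Add more for deaths and calibration.

2. Give transgenics and littermates two weeks of doxycycline at 9–12 months. Wait 3–6 months for regrowth and naive T-cell export. Pilot any later start or shorter wait.

3. Book the facility's ultrasound. Anesthetize each mouse, remove its chest hair and lay it on its back. Image transversely across the upper third of the chest at about 40 MHz and 6–8 mm depth. You will see only the upper thymus, so volume is an index.

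4. Scan uninfected young, aged and induced mice, then count their thymic cells. Regress counts on volume and set your cutoff, for instance where predicted cellularity reaches 1.5 times the aged-control mean. Test for misclassification in further mice.

5. Shortly before infection, scan all animals and commit to four groups: enlarged transgenics, unenlarged transgenics, treated aged littermates and young controls. This step matters most, since it cannot be made up later.

6. Compare bacterial burden in enlarged mice with each of the other aged groups, which should resemble one another. Check starting health, as you did not randomize regrowth. Also report the proportion responding and the comparison by genotype alone.

7. Verify naive T-cell recovery in spleens from uninfected companions. Expect it to be incomplete, and do not assume it extends to lymph nodes.

The response rate comes from limited evidence in one model, and the cause of nonresponse is unknown. Revise your numbers after scanning the first cohort.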